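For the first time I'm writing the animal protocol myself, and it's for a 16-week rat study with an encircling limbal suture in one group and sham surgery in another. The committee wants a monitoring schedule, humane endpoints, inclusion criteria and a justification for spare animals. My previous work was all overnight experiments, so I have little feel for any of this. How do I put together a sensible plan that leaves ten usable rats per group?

I'd request 14 sutured rats and 14 shams. That allows for about 25% loss from slipped sutures, inadequate pressure, hypertensive shams and eye complications (10 divided by 0.75, rounded up). Present these as planning assumptions, and request three or four training animals separately. Support the ten with a power calculation.

Specify that sham sutures are tied very loosely, with visible gaps above the conjunctiva. A loop that merely lies flat can give normal pressure at surgery, then sustained hypertension within three to five weeks, even in adults. No gap size is established, so follow your training shams for at least five weeks.

Allow a week of acclimatisation and a week of tonometry training, ending with three baseline sessions. Measure pressure immediately after tying, at one hour, on days one, three and seven, then weekly, with routine readings at the same time of day in both groups. Score weight, behaviour, grimace and eye appearance daily for the first week, then twice weekly, alongside daily cage checks. Agree analgesia with your vet, typically meloxicam at 1 to 2 mg/kg daily for two to three days, plus a topical antibiotic.

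For humane endpoints, list 20% weight loss, globe rupture, intraocular infection, a deep or non-healing corneal ulcer, self-trauma, or pain unrelieved within 24 hours of treatment. Add earlier triggers for veterinary review, such as 10% weight loss, persistent squinting, corneal haze or hyphaema. A brief pressure spike is expected after tying a tight suture, so say so, and agree a limit for releasing it, for example above 60 mmHg beyond the first few hours.

For inclusion, require healthy eyes at baseline, an intact suture, and a cornea clear enough for your measurements. A reasonable pressure rule for tight sutures is a mean at least 5 mmHg above the fellow eye from week one onwards. Shams should average within 3 mmHg of the fellow eye, with at least 80% of readings below 20 and no sustained late rise. Pressure often drifts down with tight sutures, so check these thresholds in your training animals, then fix them before the main study.

Operate in two batches containing both groups, so that early losses show whether you need an amendment. Also write in permission for suture adjustment, topical treatment and extra pressure checks now, since you can only do what the protocol lists.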